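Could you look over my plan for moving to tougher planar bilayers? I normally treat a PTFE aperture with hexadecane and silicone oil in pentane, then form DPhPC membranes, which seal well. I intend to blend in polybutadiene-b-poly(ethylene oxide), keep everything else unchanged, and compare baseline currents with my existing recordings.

The silicone oil is what catches my eye. It suits DPhPC, but the blend has been reported to leak with it, so an unchanged protocol could unfairly handicap your new membranes.

Switch to 4% v/v hexadecane in pentane, which suits both, using equipment free of silicone residue. Record new lipid controls that way too.

This advice rests on a qualitative observation with one short copolymer. Verify it for yours by making several membranes of each type with each pretreatment and seeing whether only the blend with silicone passes extra current.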